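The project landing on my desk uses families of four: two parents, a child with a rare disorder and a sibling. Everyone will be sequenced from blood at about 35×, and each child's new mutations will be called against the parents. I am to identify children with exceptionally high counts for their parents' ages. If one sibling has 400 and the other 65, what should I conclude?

Each child's calls are still a trio comparison. Regional allele loss in a parent's blood makes inherited variants look new, even after filtering. A normal sibling doesn't reassure me, since that child may have inherited the retained copy.

I'll plot the 400 calls and, within any cluster, compare the parents' ratios of heterozygous to homozygous genotypes. A drop in one parent means those calls are probably inherited. I'll exclude such trios and poor-quality ones, refit the parental-age model they distort, and name only the outliers that then pass both checks.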